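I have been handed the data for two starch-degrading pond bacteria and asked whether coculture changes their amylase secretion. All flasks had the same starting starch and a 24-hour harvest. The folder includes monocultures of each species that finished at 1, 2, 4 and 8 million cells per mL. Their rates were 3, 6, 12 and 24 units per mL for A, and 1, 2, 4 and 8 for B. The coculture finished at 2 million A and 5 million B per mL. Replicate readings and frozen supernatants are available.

My instinct is to multiply each species' activity per cell by its coculture count. When would that go wrong? It fails when accumulated enzyme levels off with density, because a per-cell figure taken at one density then misrepresents another. Even a strain that simply declines can look stimulated.

Here, though, each doubling of density doubles the activity in both species, all the way from 1 to 8 million cells per mL. Both coculture counts lie inside that range, and the starch and harvest time match. There is no plateau where I need to predict, so I will use ordinary per-cell scaling.

First, I will make sure the contributions can be added. The readings are already rates, so I only need to thaw the monoculture supernatants, blend them, and compare the result with their dilution-corrected sum. That checks for enzymes helping or destroying each other.

Second, I need the per-cell outputs. A gives 3 units per million cells and B gives 1. I will get the uncertainty on each by fitting a line through the origin to the replicates.

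Third, I multiply and add. The expected coculture rate is 3 × 2 + 1 × 5, or 11 units per mL. This is what the pair should yield if they affect only each other's growth.

Fourth, I will repeat that calculation with each coculture replicate's own counts and subtract it from that flask's measured rate. The interval on the difference must include errors in the slopes, counts and assay.

Finally, I will report the expected rate, the observed rate and their difference. If the interval includes zero, cell numbers explain the activity within our precision. If it excludes zero, I will call it an apparent change in secretion, leaving the mechanism open. I do not need to grow any more cultures for this calculation.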